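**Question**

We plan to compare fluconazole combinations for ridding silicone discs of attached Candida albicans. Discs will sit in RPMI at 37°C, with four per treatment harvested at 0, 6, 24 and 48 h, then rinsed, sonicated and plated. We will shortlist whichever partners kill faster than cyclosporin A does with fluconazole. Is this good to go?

**Best answer**

Look at the gap between what you score and what you want. You score how a treatment begins, but you want to know how it leaves things. Biological effects can recede during exposure, so the two may disagree. Toxicologists meet this with dividing lung cells kept in chromate, which can carry less chromium after weeks of dosing than after the first day. The explanation is unknown.

Your kill rate is that first-day figure. It could shortlist a pair whose survivors repopulate the silicone, and exclude a slower pair that keeps it clean.

In rich broth, early killing by fluconazole combinations does fail to predict lasting killing. Cyclosporin A and brefeldin A look alike as partners at 24 h, but at 72 h the former permits proliferation and the latter leaves counts at the detection limit. Attached cells in RPMI may differ, so take this as grounds for checking.

Since harvesting uses up a disc, prepare four more per treatment for 72 h, including untreated and single-drug controls. Harvest them even if earlier discs yield nothing. Plate 100 µl of washed, undiluted suspension alongside a broad dilution series, report any rebound from the lowest count, and shortlist on log reduction per disc at 72 h.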